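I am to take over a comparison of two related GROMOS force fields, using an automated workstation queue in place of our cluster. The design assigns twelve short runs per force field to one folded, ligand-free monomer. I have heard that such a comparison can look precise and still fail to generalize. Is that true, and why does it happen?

Yes. In these unconverged runs, changing the protein, or just the initial velocities, shifts structural scores more than changing the force field. Twelve repeats would sharpen my answer for this monomer while leaving differences between proteins unmeasured. I also need several metrics, because winning on one often means losing on another.

Should proteins disagree, my first attempt at settling it will be a wider panel and a mixed-effects model, though an overall ranking may never emerge. I'll refill the queue with five contrasting proteins, three runs per force field, and require agreement across proteins and metrics before tentatively favouring either.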